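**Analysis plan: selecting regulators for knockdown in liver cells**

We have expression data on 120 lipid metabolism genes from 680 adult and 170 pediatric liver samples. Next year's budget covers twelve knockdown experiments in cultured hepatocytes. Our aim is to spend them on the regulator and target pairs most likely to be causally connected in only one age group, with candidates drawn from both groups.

The shortlist depends on ranking age-specific edges well. Comparing one graph per group would waste experiments on weak shared edges detected only in adults.

**Scoring.** We will fit PC to repeated resamples and calculate edge frequencies. Adult candidates will be scored as adult minus pediatric frequency, with each group bootstrapped at its original size. We will not balance this comparison, since balancing generally forfeits more through missed adult edges than it recovers through fewer artifacts.

Pediatric candidates will be scored as pediatric bootstrap frequency minus the frequency across sets of 170 adults drawn without replacement. This retains pediatric power and tends to shrink the deduction, giving comparable or higher AUROC.

**Calibration.** We will simulate network pairs with our group sizes and plausible densities, effects and distributions, then compute AUROC and precision-recall area in each direction, for adjacencies and oriented edges. Twelve experiments make precision important, and matching does not reliably improve it, so we will also evaluate full-size adult bootstraps for the pediatric list.

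**Selection.** The highest-ranked pairs above the cutoffs that maximize simulated F1 will proceed to knockdown as unconfirmed hypotheses.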